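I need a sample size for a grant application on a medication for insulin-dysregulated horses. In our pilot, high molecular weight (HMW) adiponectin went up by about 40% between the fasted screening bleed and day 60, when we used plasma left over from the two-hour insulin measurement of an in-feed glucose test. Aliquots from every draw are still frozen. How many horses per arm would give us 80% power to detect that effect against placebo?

Re-estimate the effect from day-60 pre-meal plasma before calculating any sample size. The glucose test alone can add roughly 20–50% to HMW adiponectin, even with total adiponectin steady. Your 40% might therefore contain little drug effect, and a trial built on it could be far too small.

Assay the screening and day-60 pre-meal aliquots together, then calculate each horse's change. If you have no pre-meal aliquots, resample at rest any horses still on treatment. Otherwise, state that the pilot cannot distinguish medication from sampling. Individual meal responses are too uneven to remove with one factor.

Next, choose a worthwhile difference, d, that is plausible given the resting results. With s as the standard deviation of resting changes, you need approximately 16 × s²/d² horses per arm for 80% power at a two-sided 5% level, plus an allowance for dropouts. Halving d quadruples that number.

In the application, specify that every HMW sample will precede the dextrose, after at least three hours without hay or concentrates.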